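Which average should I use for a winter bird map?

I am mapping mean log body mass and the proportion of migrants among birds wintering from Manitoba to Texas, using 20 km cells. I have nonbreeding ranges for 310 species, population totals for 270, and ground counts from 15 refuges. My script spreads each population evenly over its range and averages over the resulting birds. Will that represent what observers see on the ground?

Best answer: Counting each species once will usually match those observers as well or better. Evenly spread populations misrepresent local numbers and can let the wrong birds dominate. Meanwhile, local abundance can be almost unrelated to traits such as mass, so omitting it costs little.

Use all 310 species. In each cell, divide the sum of log masses by the number of species present, and divide the number of migrant species by that same total. Switch to population weights for a metric only if they better predict your effort-corrected refuge values, comparing identical species sets.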